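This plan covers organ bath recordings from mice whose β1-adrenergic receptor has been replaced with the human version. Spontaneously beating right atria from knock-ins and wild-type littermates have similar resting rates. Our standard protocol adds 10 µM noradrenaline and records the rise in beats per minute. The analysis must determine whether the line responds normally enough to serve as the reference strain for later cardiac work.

The standard challenge is designed to produce a nearly maximal rate. A receptor that needs much more noradrenaline could reach that same ceiling, even though the agonist is its natural one. Our comparison will therefore depend on a weaker stimulus.

We will first expose wild-type atria to threefold concentration steps and identify the lowest that reliably raises the rate. Both genotypes will then receive vehicle, that concentration and five times that concentration. Under the model response = maximum × concentration/(concentration + EC50), where EC50 is the half-maximal concentration, a k-fold potency loss shows best at √k times the wild-type EC50. The model is only a guide, so the pilot will decide the amounts.

Rates will be normalized to each atrium's baseline, and we will test the genotype-by-concentration interaction, accounting for repeated measurements. A shortfall that closes at the higher concentration means reduced sensitivity. No response at either calls for isoprenaline and surface expression checks. If both concentrations saturate both genotypes, we will dilute further before accepting the line.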